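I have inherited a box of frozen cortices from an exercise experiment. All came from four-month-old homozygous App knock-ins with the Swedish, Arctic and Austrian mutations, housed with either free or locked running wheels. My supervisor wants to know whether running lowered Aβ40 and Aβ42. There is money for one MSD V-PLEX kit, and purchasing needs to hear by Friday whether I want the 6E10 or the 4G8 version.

My instinct says 6E10, since Arctic changes a residue where 4G8 binds. But that only tells me binding might suffer. What a kit detects also depends on background and on which peptide forms it can reach, and in young homozygous Arctic brain 4G8 is reported to be the more sensitive. I'll order 4G8. The evidence is thin, so if I can borrow 6E10 wells, I'll dilute one cortex pool through both kits and see which stays quantifiable longer.

I'll titrate from neat saline extract and from the 5 M guanidine extract at 1:20, giving the latter's standards 250 mM guanidine. Each peptide must pass linearity and spike recovery before I use up individual samples.

I still can't take the concentrations literally. If reading = k × true concentration, k could be below one for Arctic peptide. All these mice are homozygous, so k should cancel when I divide runners by controls. I'll lead with that fold change and add Aβ42/Aβ40, where a shared k also cancels. Absolute amounts would need synthetic Arctic standards.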